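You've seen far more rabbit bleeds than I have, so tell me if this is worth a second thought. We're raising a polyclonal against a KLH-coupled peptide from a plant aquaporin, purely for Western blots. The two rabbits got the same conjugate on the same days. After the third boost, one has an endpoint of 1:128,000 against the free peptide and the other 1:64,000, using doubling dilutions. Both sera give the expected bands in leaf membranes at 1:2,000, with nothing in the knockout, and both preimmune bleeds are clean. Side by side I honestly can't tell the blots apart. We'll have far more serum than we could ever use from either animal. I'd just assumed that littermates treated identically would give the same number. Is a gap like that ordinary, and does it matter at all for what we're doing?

That gap is entirely ordinary, and it doesn't matter for your Westerns. The titers are one doubling dilution apart, which is the smallest difference your assay can report, and the same serum can move that much between runs. Littermates also differ genetically, and each builds its own antibody repertoire, so severalfold differences are common. Yours agree very well.

The blots are the test that counts. Expected bands at 1:2,000, nothing in the knockout and clean preimmune bleeds mean you have two good antisera. There's no reason to repeat the ELISA, give another boost or affinity purify, so go ahead with the final bleeds.

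I'd keep the sera separate and use either one consistently, with the other in reserve. Freeze small aliquots at minus 20 or minus 80 °C, and save some preimmune serum and the knockout blot for publication.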